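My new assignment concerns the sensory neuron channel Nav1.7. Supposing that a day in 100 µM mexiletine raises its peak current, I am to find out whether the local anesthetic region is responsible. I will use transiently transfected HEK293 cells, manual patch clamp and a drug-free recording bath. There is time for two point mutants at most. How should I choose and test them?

What I know about this region comes from immediate block, but my endpoint takes a day to develop. A map of important residues belongs to the conditions under which it was drawn. If a protein takes another shape on its way to the surface, a small ligand could settle against different side chains.

So if I picked the classic domain IV phenylalanine and the increase persisted, I might dismiss the whole region after removing a contact that this effect never needed.

Nav1.5 sets that very trap. F1760 dominates acute block, yet mexiletine still enhances F1760A current, whereas Y1767A loses the response. The explanation is probably that the tyrosine turns toward a side opening of the pore and holds neutral drug out of the phenylalanine's reach. That rests on docking, and for Nav1.7 it is only a lead.

I will first confirm that wild type responds. Then I will locate the Y1767 equivalent by alignment and make that alanine mutant, with the phenylalanine mutant second. Each transfection gets split between drug and vehicle for 24 hours, then washed and recorded near −140 mV, with full availability checked. If the pattern carries over, the tyrosine mutant's treated-to-vehicle current density ratio should fall to about one, supporting a binding requirement without proving it.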